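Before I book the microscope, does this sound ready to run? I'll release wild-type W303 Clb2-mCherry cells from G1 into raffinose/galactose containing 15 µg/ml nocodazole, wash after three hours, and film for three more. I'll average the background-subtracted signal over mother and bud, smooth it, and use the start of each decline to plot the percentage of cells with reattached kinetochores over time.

Not quite. You measure a switch, but your plot names the condition that is supposed to throw it. Those can come apart when partial repair leaves too little inhibition to keep the switch reliably off. Reattachment takes up to an hour, and the last loose kinetochores probably restrain APC/C only weakly, so your curve would rise too early.

Clb2 decline doesn't establish checkpoint satisfaction after this washout. Most cells that degrade it fully begin with Mad2 still localized, and you could overcount satisfaction two- to threefold.

Add Mad2-GFP and start the movie in G1, with about eleven planes at 0.3 µm spacing. List arrested cells separately, along with those losing less than half their Clb2 within 90 minutes. Among the rest, count only those whose Mad2 localization at onset is below 1.1 times the G1 maximum.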